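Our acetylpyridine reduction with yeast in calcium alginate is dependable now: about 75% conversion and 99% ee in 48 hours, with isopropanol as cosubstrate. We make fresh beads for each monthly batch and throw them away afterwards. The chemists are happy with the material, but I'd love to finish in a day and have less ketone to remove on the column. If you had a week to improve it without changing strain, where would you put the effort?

I'd spend the week on cofactor regeneration, catalyst loading and the gelling ion. With isopropanol, accumulating acetone can hold back conversion, while the amount of accessible yeast sets the speed. Use small flasks alongside your current recipe.

1. Spend the first two days finding out whether the reaction is slow or stalled, sampling at about 2, 6, 24 and 48 hours. In parallel, spike one flask with an equivalent of acetone to see how much it hurts. If there is a plateau, give the old liquid fresh beads and the old beads fresh medium. A restart only in the first means spent cells, while a restart only in the second means inhibition or equilibrium.
2. On day one, also drip some slurry into chilled 2% w/v zinc chloride, cure for 12 hours and wash three times with 50 mM Tris at pH 7.5. With Candida parapsilosis, zinc beads can take slow ketones substantially further than calcium, possibly because its reductase is a zinc enzyme. They fade faster on reuse, which costs you nothing. Your yeast may differ, so check conversion and ee against calcium beads at equal biomass.
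3. Over the next two days, tackle what you found. If acetone matters, try 1.5 and 2 times your isopropanol, staying below roughly 10% by volume, and a vented flask or gentle air sweep with isopropanol top-ups. With calcium beads, also try 2 to 3% glucose as cosubstrate, which avoids acetone altogether but needs the pH held near 6.5 to 7.
4. On the same days, test twice the bead loading and beads of 1 to 2 mm. If conversion was still climbing at 48 hours, this is your most likely route to a one day reaction. If the cells were dying early, feed the ketone in three or four portions and keep the isopropanol low.
5. Use the remaining time to combine the winners and confirm them at full batch size, since acetone removal and mixing change with scale. Recheck the ee, because changing cosubstrate can bring other reductases into play.

Above 90% in 24 hours is a reasonable target. If you can't get both, I'd keep the second day and take the higher conversion, as waiting costs little on a monthly batch. Going from 75% to 95% leaves a fifth as much ketone, which may let a short silica plug replace the column. Wash the beads well before discarding them, because a larger charge will retain more product.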